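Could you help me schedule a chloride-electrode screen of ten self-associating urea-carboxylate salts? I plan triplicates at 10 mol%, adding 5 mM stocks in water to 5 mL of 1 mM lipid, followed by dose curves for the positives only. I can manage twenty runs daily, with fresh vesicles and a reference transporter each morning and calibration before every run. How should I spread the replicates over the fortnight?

Electrode drift normally dominates such schedules, but calibrating before every run takes care of it. The weaker point is that all your repeats share one way of presenting a self-associating material. If that presentation affects its activity, replication just reproduces the bias more precisely.

In your design, the water stocks determine who reaches the second week. These salts can give modest efflux out of DMSO and nothing significant out of plain water, so three agreeing negatives could still exclude a transporter. Reports on aqueous delivery are mixed, and some of the salts work comparably from 95:5 water/ethanol and DMSO when a pH-gradient assay is used. We don't know why.

Give the first day to a solvent comparison. Two representative salts, in duplicate from DMSO, water and 95:5 water/ethanol, plus duplicate blanks, make eighteen runs on one vesicle batch. Use the next three days for one replicate of every salt per day, defaulting to 100 µL of 5 mM stock in neat DMSO, added directly. Keep the remaining days for larger volumes with matched blanks, including for apparent negatives, since half-maximal efflux is likely to need over 15 mol%. Any salt that fails from water needs its DMSO runs before rejection, and each potency needs its stock solvent and concentration stated.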